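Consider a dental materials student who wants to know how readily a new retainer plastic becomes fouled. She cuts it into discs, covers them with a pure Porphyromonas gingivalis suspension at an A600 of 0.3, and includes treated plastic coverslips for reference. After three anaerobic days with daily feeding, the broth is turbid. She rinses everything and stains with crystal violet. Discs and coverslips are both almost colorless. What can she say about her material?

Calling it resistant to fouling would credit the plastic for something her inoculum may have done. Notice that the reference failed too. Heavy seeding can keep P. gingivalis from forming a biofilm on coverslips, even in cloudy broth. She should try fewer cells first, diluting her inoculum thirtyfold to 0.01, which establishes on coverslips despite daily feeding. This trend rests on limited observation and may differ on her plastic. So, before judging the material, she should compare blank-corrected staining on both surfaces at starting densities from 0.003 to 0.3.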